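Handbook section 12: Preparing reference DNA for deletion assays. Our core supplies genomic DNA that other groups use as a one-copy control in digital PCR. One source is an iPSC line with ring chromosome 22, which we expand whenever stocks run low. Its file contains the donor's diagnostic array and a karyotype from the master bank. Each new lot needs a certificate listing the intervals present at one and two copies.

The deletion sits on a ring, and rings can break, rearrange or vanish as iPSCs divide. The file therefore cannot certify a new lot, even if every metaphase contained a ring.

1. Expand from an early vial, because further divisions allow further change.
2. Run a SNP copy-number array on the very DNA being dispensed. This matters most, since banding shows ring content poorly and earlier lots may differ.
3. Convert segment log2 ratios (L) to copies as 2 × 2^L and compare with the donor. Calibrate on known regions, because arrays are noisy and compress signals.
4. Certify only intervals within noise of one or two copies. List gains and intermediate values as unsuitable, since they would miscalibrate users' assays.
5. Examine heterozygosity and the other chromosomes. Two wholly homozygous copies of 22 indicate that a duplicated normal homologue has replaced the ring, erasing the deletion. Trisomy 12 or 17 can also arise.
6. Review metaphases for marker chromosomes, which suggest fragmentation. Settle disagreements by the lot's array, because it represents the bulk DNA.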